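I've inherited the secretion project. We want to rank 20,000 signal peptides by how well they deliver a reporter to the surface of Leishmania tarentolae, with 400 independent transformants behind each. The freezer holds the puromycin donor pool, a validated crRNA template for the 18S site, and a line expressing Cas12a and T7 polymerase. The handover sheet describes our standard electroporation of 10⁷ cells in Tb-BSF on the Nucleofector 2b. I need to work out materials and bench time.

Each independent transformant arises when a cell takes up DNA, survives the pulse and integrates the donor. Later growth only copies those founders, and I need eight million of them.

Cas12a cutting raises the yield about 25-fold, but in Tb-BSF I might still get only one per 2,000 cells. That would mean 1,600 standard reactions. The Lonza Basic Parasite Nucleofector kit should add about twentyfold on the same machine and program, and I can load ten times as many cells. Longer homology arms are unlikely to help once the site is cut.

1. I calculate cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). With 10⁸ cells at 1%, I need eight, so I'll order sixteen.
2. Per cuvette, I'll heat-sterilize 10 µg of linearized donor with 10 µg of crRNA template in 20 µL of water.
3. I'll harvest 20 mL at 5×10⁶/mL, wash once in Tb-BSF, and resuspend in 100 µL of kit reagent.
4. I'll add the DNA and give the 120 µL one X-001 pulse in the supplied cuvette, keeping reagent, cuvette and volume as a set.
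5. Cells will recover in 20–50 mL. At six hours I'll add puromycin to 40 µg/mL, keeping the Cas12a selection on.
6. At 10⁷/mL I'll subculture, always transferring over eight million viable transformants.

My 1% is borrowed from one laboratory's experience with L. mexicana and may not hold in this species. I'll therefore run a single cuvette first, plating limiting dilutions under selection before the cells multiply appreciably. Efficiency is −ln(fraction of wells empty) ÷ input cells per well. If it came to 0.5%, I would need sixteen cuvettes for the library and would order more.

For the real pool, I'll repeat that measurement, then sequence it alongside the plasmids to see whether the peptides remain properly represented.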